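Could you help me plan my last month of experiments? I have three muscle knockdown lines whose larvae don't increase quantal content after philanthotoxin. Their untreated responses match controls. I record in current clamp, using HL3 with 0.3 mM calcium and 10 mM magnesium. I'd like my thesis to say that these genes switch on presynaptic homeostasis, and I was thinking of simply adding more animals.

Spend the month at 1.5 mM calcium. More animals at 0.3 mM cannot tell you whether homeostasis never switches on or merely cannot show itself in that saline. Lines like yours can compensate at physiological calcium.

Keep your 10 mM magnesium and run each line and its control with and without toxin. Change to two-electrode voltage clamp, or the large responses will compress and may hide deficits. Work out mean evoked over mean miniature amplitude, looking for a doubling when miniatures halve, and check whether untreated release still matches controls.

For any line that recovers, give toxin at 0.3 mM and record the moment you have swapped to 1.5 mM. Speed matters because induction is fast. Full compensation suggests that the switch works and expression is what depends on calcium. Start GluRIIA crosses now for an independent check at both concentrations, and try 0.5, 0.7 and 1.0 mM if time allows.

Test all three, since recovery has been shown for few genes. Describe any that never compensates as required over your range, leaving the stage open.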